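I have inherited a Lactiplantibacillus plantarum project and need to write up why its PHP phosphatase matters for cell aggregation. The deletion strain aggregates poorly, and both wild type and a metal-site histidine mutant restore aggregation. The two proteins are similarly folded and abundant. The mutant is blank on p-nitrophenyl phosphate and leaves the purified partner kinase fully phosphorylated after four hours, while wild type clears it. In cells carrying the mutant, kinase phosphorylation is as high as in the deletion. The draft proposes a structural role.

The four-hour incubation with the partner kinase is what catches my eye. I would hesitate over a rescuing histidine mutant if its inactivity rested only on p-nitrophenyl phosphate or peptides. Mutants of that kind can retain activity on their protein partner, so their rescue may be ordinary catalysis.

That explanation does not fit here. This protein had ample time with its real substrate, under conditions that suited wild type, and removed no detectable phosphate. The cells agree, since aggregation returns while the kinase remains hyperphosphorylated. I have no reason to rebuild the experiment around an arginine substitution, because the existing allele already meets the standard I would set for that one.

I will therefore read the complementation in the normal way. I will plot aggregation for the deletion and both complemented strains, and put their phosphotyrosine-to-kinase ratios and the purified-protein blot beside it. The conclusion can stand: these data support a noncatalytic contribution to aggregation. I will leave open which interaction provides it.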